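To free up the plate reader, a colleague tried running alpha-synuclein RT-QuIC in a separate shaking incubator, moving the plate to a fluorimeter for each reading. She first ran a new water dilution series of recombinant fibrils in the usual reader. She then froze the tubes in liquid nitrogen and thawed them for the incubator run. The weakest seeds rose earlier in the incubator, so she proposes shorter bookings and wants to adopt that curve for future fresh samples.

Most people would first repeat the incubator run with the same tubes. That could seem to confirm her conclusion, because fibrils frozen in water can seed faster after one thaw and faster again after several. The weakest dilutions gain most. She changed both the instrument and the freezing history, so she cannot yet credit the incubator.

She should thaw a single-use aliquot of concentrate, prepare one fresh series and split it between the instruments on the same day, with matching reading times, replicates and unseeded wells. After scoring lags blind, she should fit lag = a − b × log10(concentration) to each straight region and compare slopes as well as intercepts.

Support for the freezing effect is narrow, so she should include series frozen once and five times, and do three independent runs. The seeds' own thioflavin T signal is no shortcut, since it can fall while activity rises.

Meanwhile, she should keep the original booking length and shelve the thawed curve. Her proposal risks underestimating fresh samples and stopping before weak ones rise.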